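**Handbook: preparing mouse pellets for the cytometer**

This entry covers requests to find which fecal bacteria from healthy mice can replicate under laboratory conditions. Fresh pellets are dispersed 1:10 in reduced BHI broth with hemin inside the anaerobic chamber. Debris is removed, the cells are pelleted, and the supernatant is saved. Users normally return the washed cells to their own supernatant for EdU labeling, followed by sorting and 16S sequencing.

Use the saved supernatant as planned. Labeling fails when feces are diluted in plain buffer and that liquid serves as the entire medium, probably because it cannot sustain replication. Here the pellets were dispersed in BHI, so the supernatant is already about nine-tenths broth and needs no supplement.

1. **Proceed promptly and keep oxygen out until fixation.** Many gut bacteria stop growing in air.
2. **Resuspend the washed cells in reduced PBS and dilute them 1:10 into their supernatant.** This gives them ample medium for the incubation.
3. **Add EdU to 20 µM and hold at 37°C for three hours.** Briefer exposure gives weaker labeling, and higher concentrations offer little benefit.
4. **Prepare a matching tube without EdU and a labeled tube in fresh broth.** The first defines background, and the second is the routine positive control.
5. **Fix every tube in 40% ethanol, click with 5 µM far-red azide, wash, and apply SYBR Green.** The azide reveals incorporated EdU, while the DNA stain helps distinguish cells from debris.
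6. **Find the positive proportion among DNA-stained events and deduct the no-EdU proportion.** Dye can stick to cells that incorporated nothing.
7. **Reserve the sorter using that measurement.** The time required is the desired cell number divided by the product of corrected proportion, event rate and recovery. Values from another cohort may not transfer.
8. **Sequence the original community, the unsorted incubated community, the positive cells and the sheath fluid.** The incubated community is the enrichment baseline because it shares the shifts caused by handling. Sheath fluid reveals instrument contaminants.

The output describes the ability to replicate in this medium, which is what the request concerns. It favors common, rapidly growing organisms. Before calling any taxon inactive, check that a growing culture of it takes up the label.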